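Dear student,

One method in genomics exists to count how often a mobile DNA element drags neighbouring sequence to a new site. If it demands that the passenger be long and match just one location, it undercounts, since real passengers can be tiny or shared among several copies.

Similarly, a program that finds large deletions checks for a sufficient drop in sequencing depth. A real deletion can miss that mark, possibly through uneven coverage, leaving a patient labelled a carrier. Both rules mistake the usual appearance of a true case for a requirement.

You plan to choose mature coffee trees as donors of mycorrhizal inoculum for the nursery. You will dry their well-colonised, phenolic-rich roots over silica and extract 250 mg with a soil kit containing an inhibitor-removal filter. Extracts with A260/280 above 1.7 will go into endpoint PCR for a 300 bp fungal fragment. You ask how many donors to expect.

Your 1.7 also turns candidates away on appearance. It corresponds to the minimum length and the depth filter, and your impure extracts to the tiny passengers and overlooked deletions. I expect few trees to qualify, perhaps none, and you would lose good donors without ever testing them.

Experience with coffee is limited, but these kit extracts can amplify at an A260/280 near 1.1 and an A260/230 near 0.3. CTAB preparations can score slightly better and give nothing. So keep the kit and drop the cutoff. Dilute each extract to a nominal 20 ng/µL, which works even though the reading is probably inflated, and put 2 µL into a 25 µL reaction. Shortlist the trees that give the expected band while the no-template control stays blank.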